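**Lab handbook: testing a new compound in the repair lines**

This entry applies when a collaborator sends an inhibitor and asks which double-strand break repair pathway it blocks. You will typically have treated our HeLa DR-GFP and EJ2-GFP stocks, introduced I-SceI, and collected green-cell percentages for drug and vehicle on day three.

Reporting "no effect" now could miss a real inhibitor, because drug-induced fluorescence can replace the signal lost from repair.

1. Repeat with matched drug and vehicle wells lacking I-SceI in both lines, since background may depend on both compound and reporter.
2. Read those wells first. Unchanged background permits the ordinary comparison.
3. Mark any appreciable increase as confounding, because subtraction is only approximate.
4. Retest flagged compounds with non-replicating plasmids linearized beforehand, which bypass the integrated cassette. Include intact plasmids per treatment to correct for expression.
5. Describe plasmid findings as supporting evidence, since plasmids lack native chromatin.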